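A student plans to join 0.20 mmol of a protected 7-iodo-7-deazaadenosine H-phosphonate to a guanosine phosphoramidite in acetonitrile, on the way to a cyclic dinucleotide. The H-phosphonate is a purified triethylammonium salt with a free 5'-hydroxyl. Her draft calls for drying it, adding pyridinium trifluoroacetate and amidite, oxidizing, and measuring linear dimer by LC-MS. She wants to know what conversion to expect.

**1. Will the draft give good conversion?**

No. This salt dissolves and couples poorly in acetonitrile, so she would waste both partners. More pyridinium trifluoroacetate will not fix that, nor will ethylthiotetrazole.

**2. What is missing?**

The salt needs dichloroacetic acid followed by pyridine, although it has no DMT group to lose. Afterward it dissolves better and gives usable coupling, with residual pyridinium dichloroacetate probably doing the activating.

**3. How should she rewrite the procedure?**

She should dissolve the salt in 2.4 mL of dichloromethane and stir for 10 minutes with 2.0 mmol of water and about 1.8 mmol of dichloroacetic acid (6% in dichloromethane). Next she adds about 3.6 mmol of pyridine, evaporates, and co-evaporates three times with anhydrous acetonitrile. Once the unwashed residue has dissolved in 0.5 mL of that solvent, she adds 0.26 mmol of amidite in another 1.5 mL, with no activator. After 10 minutes at room temperature, she oxidizes with 0.60 mmol of tert-butyl hydroperoxide for 30 minutes and takes her LC-MS sample.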